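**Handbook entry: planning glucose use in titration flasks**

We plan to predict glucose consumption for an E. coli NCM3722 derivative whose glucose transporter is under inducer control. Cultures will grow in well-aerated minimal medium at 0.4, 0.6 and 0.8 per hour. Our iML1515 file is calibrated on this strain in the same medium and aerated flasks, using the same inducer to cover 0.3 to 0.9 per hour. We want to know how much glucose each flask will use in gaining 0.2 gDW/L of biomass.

1. **Compare the planned conditions with the calibration.** Fitted ATP maintenance is a residual, so it can shift when conditions change. In these strains on glucose, it reaches roughly 70 mmol/gDW/h during fast aerobic growth but is about 20, and nearly level, without oxygen. Labs disagree on that gap, so anaerobic work starts by checking predicted against measured glucose uptake, with slope and intercept refitted if they fail to match. The kind of limitation also matters, since inferred aerobic ATP production falls under carbon limitation but remains high under chloramphenicol.

2. **Keep both stored maintenance values.** These flasks share the calibration's strain, medium, aeration and means of limiting growth. All three growth rates lie within its range. Whatever the residual represents physically, it was fitted to reproduce glucose use under precisely these conditions.

3. **Load the calibrated file with its respiratory chain unchanged.** The maintenance values depend on the ATP yield assumed during fitting, so the two belong together.

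4. **Apply the calibration's exchange constraints.** Leave oxygen available and treat acetate secretion as it was treated in the fit, so that the carbon accounting stays consistent.

5. **Fix growth at each target and minimise glucose uptake.** This gives the specific uptake rate, q, in mmol/gDW/h, for each growth rate, μ.

6. **Convert the rate into an amount.** During balanced growth, glucose consumed equals (q/μ) × biomass gained. For example, supposing q were 6 at μ = 0.6 per hour, a gain of 0.2 gDW/L would use 2 mmol/L, or about 0.36 g/L.

7. **Supply glucose comfortably above that amount.** Transporter expression should set the growth rate throughout, without the sugar running low.

8. **Record the file version and prepare the flasks.** This keeps the calculation traceable. Use the predictions from the existing aerobic fit, with no further calibration.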